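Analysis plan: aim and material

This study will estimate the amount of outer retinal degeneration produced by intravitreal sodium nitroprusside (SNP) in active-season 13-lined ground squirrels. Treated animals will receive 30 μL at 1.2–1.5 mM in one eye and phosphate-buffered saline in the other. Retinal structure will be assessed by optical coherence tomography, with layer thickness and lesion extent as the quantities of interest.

Reference measurements. Each eye will be compared with its own preinjection scan, and separate animals will be randomized to vehicle alone. These references are necessary because about half of saline-injected fellow eyes are damaged at these doses, some as severely as the SNP eye. Differences between eyes can consequently understate or conceal degeneration. Whether this injury requires the second injection is unknown, so uninjected eyes will not be presumed healthy either.

Outcomes. Thinning will be baseline minus follow-up outer retinal thickness, averaged across several registered locations to accommodate patchiness. Lesion extent will be the fraction of scanned retina with newly disrupted layers. Both will be measured from day 14 onward, after acute distortion subsides.

Comparisons. The primary analysis will compare SNP eyes with side-matched eyes of vehicle-only animals, using one value per animal. The secondary analysis will do the same for fellow eyes. Animals with bilateral damage will be retained, since excluding them would remove responders.

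Decision rule. We will attribute degeneration to SNP when change from baseline exceeds that in vehicle-only animals, with a 95% confidence interval for the difference that excludes zero.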